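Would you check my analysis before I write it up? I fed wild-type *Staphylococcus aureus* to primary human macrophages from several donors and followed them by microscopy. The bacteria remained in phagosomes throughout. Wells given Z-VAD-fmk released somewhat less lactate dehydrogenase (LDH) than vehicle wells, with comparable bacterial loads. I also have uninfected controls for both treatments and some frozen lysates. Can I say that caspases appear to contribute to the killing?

Yes, that cautious wording fits. The result would be harder to read in epithelial cells, where *S. aureus* enters the cytosol and its protease staphopain A promotes a death resembling apoptosis. Z-VAD-fmk inhibits that enzyme too, so protection there might have a bacterial explanation.

That route needs cytosolic bacteria, and yours stayed in macrophage phagosomes, where staphopain A makes no detectable contribution to killing. You can proceed without a protease mutant or an enzyme assay.

1. For each donor, subtract the appropriate uninfected reading from each infected reading.
2. Express protection as 1 − (corrected drug LDH / corrected vehicle LDH).
3. Summarize across donors, keeping drug and vehicle paired, and show the bacterial loads alongside.
4. Blot your lysates for cleaved caspases as supporting evidence.

Describe the reduction as consistent with a caspase contribution, and mention as usual that the compound can also inhibit host cathepsins and calpains. If you later want to name a particular caspase as necessary, deplete it genetically and repeat the infection.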